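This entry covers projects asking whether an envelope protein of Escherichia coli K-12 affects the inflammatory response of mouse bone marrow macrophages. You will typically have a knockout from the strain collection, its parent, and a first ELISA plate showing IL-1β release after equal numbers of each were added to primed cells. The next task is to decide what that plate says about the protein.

Always measure intracellular bacteria alongside IL-1β. A knockout that is ingested more readily can appear normal despite being a weaker stimulus.

1. Test both strains opsonized and unopsonized, because serum can change uptake unequally and can itself lower release. Plate inocula and compare growth to confirm equal exposure.
2. Centrifuge briefly to synchronize contact, then allow 30 minutes for ingestion.
3. Apply gentamicin for an hour, confirming that it kills both strains, so external bacteria are not counted.
4. Wash, lyse gently and plate. Percent uptake is 100 × recovered colony-forming units / those added.
5. Stain in different colors before and after permeabilization, since plating misses rapidly killed K-12. Internal bacteria show only the second color.
6. Later, collect cytokine and counts from parallel wells kept in gentamicin, because survival may differ.
7. Repeat every condition with and without cytochalasin D, verifying the block, because external bacteria can also trigger release.

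Equal release with more internal knockout suggests masking if blocking lowers IL-1β. If the verified block changes nothing, do not attribute the result to uptake.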